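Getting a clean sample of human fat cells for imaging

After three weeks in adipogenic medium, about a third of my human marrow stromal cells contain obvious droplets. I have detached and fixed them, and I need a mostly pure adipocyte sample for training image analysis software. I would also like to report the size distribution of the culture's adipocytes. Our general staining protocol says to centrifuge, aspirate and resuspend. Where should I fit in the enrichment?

Best answer: Do it at the first spin, and hold off aspirating. Human marrow stromal cultures can yield buoyant adipocytes, which your routine would send to waste. C3H10T1/2 and mouse ear mesenchymal cultures can too, whereas OP9 adipocytes at six days are expected in the pellet, even those wider than 35 µm. The cause of this variation is unknown, so look at both ends of your tube.

First put aside a well-mixed sample. Spin the rest gently, then examine surface, supernatant and pellet with nuclear and lipid stains. If a layer forms, transfer it and wash it, recovering the cells from the top each time. With fixed human cells, roughly nine in ten can be adipocytes by eye. If yours sink, or you want particular diameters, use a gentle size separation calibrated on your own cells.

A clean layer should suit the training images, but how many adipocytes flotation leaves behind has not been established. Take the culture's size distribution from the unspun sample and compare both fractions against it. Score maturity from size and droplet morphology together, since small cells can also take up lipid dye.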